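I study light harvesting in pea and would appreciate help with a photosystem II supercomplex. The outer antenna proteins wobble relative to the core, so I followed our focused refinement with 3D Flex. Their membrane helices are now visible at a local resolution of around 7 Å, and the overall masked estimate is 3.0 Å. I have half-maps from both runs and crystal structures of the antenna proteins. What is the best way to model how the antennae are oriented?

Hold off on trusting that 3.0 Å figure. 3D Flex applies a single learned deformation model to both halves, so they can agree on noise, and a tight mask may discard the evidence.

Take the unfiltered half-maps from each run and plot their Fourier shell correlation with no mask, alongside curves made with one common tight mask. Look all the way to Nyquist. Unmasked correlation that lingers or returns at high frequency only in the flexible run points to overfitting. This is not inevitable, and if it is absent, you can use the improved map to its local resolution.

If it is present, check that it starts at clearly finer resolution than your antenna density. Then low-pass the flexible map to 7 or 8 Å and fit only the antennae into it, using your crystal structures with distance restraints. That supports their overall orientation, but no side-chain claims. Refine the full supercomplex against the focused map with reference restraints, and calculate model-map correlation there. Finally, check the helices against the filtered density, and publish the curves with each region's source map.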